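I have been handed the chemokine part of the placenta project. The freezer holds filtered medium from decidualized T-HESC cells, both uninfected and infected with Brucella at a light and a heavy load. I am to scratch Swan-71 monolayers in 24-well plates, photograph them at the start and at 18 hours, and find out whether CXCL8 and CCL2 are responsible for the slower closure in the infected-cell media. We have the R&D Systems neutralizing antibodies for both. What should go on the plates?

The dose matters more than anything else I will choose. My instinct is to add plenty so that a negative result is convincing, but with these cells and reagents, 1 µg/mL of each antibody together gives no rescue and slows the control. Half that amount restores closure. Probably the trophoblasts need a little chemokine and suffer only from a surplus, although a contaminant in the antibodies could also explain it.

First, I will divide up all three media and give each the same set of conditions. The main one is the pair at 0.5 µg/mL each.

Second, I will add anti-CXCL8 alone and anti-CCL2 alone, each at 0.5 and 1 µg/mL, to see their separate contributions.

Third, every medium gets antibody-free wells and isotype wells matched for total antibody. That means 1 µg/mL of isotype for the pair and the higher single doses, and 0.5 µg/mL for the lower single doses.

Fourth, I will let the antibodies sit in the media for 1 hour. Then I will scratch, rinse off loose cells, add the mixtures and take the starting photographs. The antibodies stay in until I photograph the same fields at 18 hours.

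Fifth, I will calculate closure as the starting area minus the final area, divided by the starting area. Each condition gets compared with uninfected-cell medium containing no antibody. If I compared only wells with the same antibody dose, two equally sluggish wounds could pass for a recovery.

I must read the single antibodies with care. One alone at 0.5 µg/mL can fail even though the pair works. At 1 µg/mL, one alone can rescue the heavy-infection medium, but it slows the control too. Invasion would be a poor substitute readout, because either antibody raises it even in control medium.

I will base my answer on whether the low-dose pair, and not its isotype, returns closure to the unblocked control level.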